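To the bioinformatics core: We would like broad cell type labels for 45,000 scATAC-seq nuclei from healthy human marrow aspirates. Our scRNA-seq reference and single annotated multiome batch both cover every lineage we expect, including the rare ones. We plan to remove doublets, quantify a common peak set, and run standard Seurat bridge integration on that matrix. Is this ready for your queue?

Missing populations would normally be our first question, but your reference and bridge cover them. We would, however, revisit an input that divides each cell's limited signal among very many columns. Measurements split that finely consist mostly of zeros, and chance detection can obscure which cells resemble each other. Your peak matrix has this property, so the run may put more nuclei in the wrong lineage than it needs to.

We recommend starting with gene activity scores. The bridge lets you use peaks, but for broad types in healthy marrow they can give noticeably higher error, including in Seurat. This is probably because adding up counts by gene discards more noise than useful enhancer information.

Please send the fragment files. We will count over gene bodies plus 2 kb upstream and normalize both datasets alike. The multiome batch will remain the bridge, with its ATAC reduction rebuilt from gene activity and your nuclei projected into it. As the supporting evidence is limited, we will also measure the gain. With one batch we cannot assess batch effects, but we can hold out multiome cells, label them from ATAC alone, and compare the mean per-type error of the two inputs.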